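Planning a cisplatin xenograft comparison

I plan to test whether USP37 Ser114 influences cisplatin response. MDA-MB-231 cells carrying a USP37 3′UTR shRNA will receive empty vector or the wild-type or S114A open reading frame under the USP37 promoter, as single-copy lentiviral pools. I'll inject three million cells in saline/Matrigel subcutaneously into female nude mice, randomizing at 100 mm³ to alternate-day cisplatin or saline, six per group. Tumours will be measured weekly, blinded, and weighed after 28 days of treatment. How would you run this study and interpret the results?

A 3′UTR hairpin depletes endogenous USP37 while sparing the introduced reading frames. Grossly abnormal rescue levels could obscure a mutant's effect, but one copy under the gene's own promoter should give roughly physiological expression, and pooling averages out integration sites. Any remaining offset from the vector is shared by wild type and S114A, so the comparison is sound.

Run the six groups (36 mice) as planned, after the routine blot for knockdown and rescue. Randomize within each line, use a cisplatin dose tolerated for 28 days, monitor body weight and set humane endpoints beforehand. Analyse log volumes with a mixed model, supported by final tumour weights. The key test is the construct-by-treatment interaction, which compares each line's response relative to its own saline group.

If empty-vector tumours are sensitized and wild type restores resistance, USP37 protects against cisplatin. S114A resembling empty vector would then mean that Ser114 is needed, while resemblance to wild type would mean it is largely dispensable. An intermediate response suggests a partial contribution, although six mice per group will resolve only fairly large differences.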